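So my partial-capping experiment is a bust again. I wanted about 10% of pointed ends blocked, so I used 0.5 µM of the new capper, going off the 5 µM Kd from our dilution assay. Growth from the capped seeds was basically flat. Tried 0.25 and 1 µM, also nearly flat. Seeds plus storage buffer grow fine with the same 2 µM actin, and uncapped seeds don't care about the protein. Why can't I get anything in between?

You're probably saturating the ends. Your 5 µM is the midpoint for slowing subunit loss, which needn't be the Kd, and some cappers block addition at a hundredth of that midpoint or less. Yours may obstruct incoming monomers without holding the terminal subunits on, or prefer growing ends, but the mechanism is uncertain. Your controls argue against buffer effects and sequestration. If 0.25 µM inhibits by at least 90%, the apparent Kd for growth is around 30 nM or lower.

1. Run threefold dilutions from 250 nM to about 0.1 nM in the growth assay, using low-binding tubes and 0.1 mg/ml BSA.
2. Fit the initial rates and use one-ninth of the midpoint concentration for 10% capping.
3. If the midpoint is near your seed concentration, use a quadratic fit, then dose at Kd/9 plus a tenth of the end concentration.

Read the dose off the full curve, since a 10% slowdown is easily lost in noise.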